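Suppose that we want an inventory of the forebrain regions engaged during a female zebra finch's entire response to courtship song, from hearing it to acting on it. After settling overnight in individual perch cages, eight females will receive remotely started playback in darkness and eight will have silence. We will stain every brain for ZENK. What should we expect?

Handling can induce ZENK, but the undisturbed night allows that to subside. A subtler feature is that the treatment reaches the readout by two paths, which misleads when everything is attributed to one. In fluorescence binding assays, for example, stray nucleic acids raise a signal that is then credited wholly to protein. Song can likewise make half or more of finches hop in the dark, inducing ZENK that an auditory map would misassign.

This inventory, however, expressly includes acting on the song, so movement belongs in the answer. Expect induction in auditory regions such as NCM and caudal mesopallium, with anterior forebrain and somatosensory induction in females that hop. Keep all sixteen birds, compare playback with silence as planned, and report the difference as the whole response to song.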